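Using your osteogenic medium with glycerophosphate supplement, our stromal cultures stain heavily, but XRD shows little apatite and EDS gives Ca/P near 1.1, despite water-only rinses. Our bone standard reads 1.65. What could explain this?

Most likely glycerophosphate is releasing excess phosphate and driving non-apatitic precipitation, which also stains heavily. If I suggested 10 mM, that may be too much for your cells.

- Brushite has a Ca/P of 1.0 and usually sharp XRD peaks, whereas amorphous deposits give a single FTIR band near 560 instead of apatite's 560/600 doublet.
- Phosphorus from cells and retained glycerophosphate can also lower Ca/P. Remove organics with brief hypochlorite treatment and repeat EDS and XRD. A ratio rising towards 1.5 or above supports this.
- Water rinses can dissolve or alter immature mineral, so keep them brief and finish with ethanol.

Try replacing glycerophosphate with 3 mM sodium phosphate, pH 7.4, since release from glycerophosphate varies with donor, culture age and feeding. This doesn't suit every culture, and lowering glycerophosphate to 2 to 3 mM may give equally good mineral, so compare both with fresh ascorbate, alongside cell-free controls. Measure free phosphate in spent medium, screen acid extracts colorimetrically for a molar Ca/P near your bone standard's, and confirm by XRD.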